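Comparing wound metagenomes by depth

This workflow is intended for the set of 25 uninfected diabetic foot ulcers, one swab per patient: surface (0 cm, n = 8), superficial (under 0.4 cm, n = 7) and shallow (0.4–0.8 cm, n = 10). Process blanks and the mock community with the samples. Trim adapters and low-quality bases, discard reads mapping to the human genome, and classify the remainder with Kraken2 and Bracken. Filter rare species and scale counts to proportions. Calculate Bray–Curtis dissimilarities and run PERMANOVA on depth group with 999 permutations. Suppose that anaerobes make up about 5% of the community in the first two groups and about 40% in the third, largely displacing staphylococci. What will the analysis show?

Let's size the signal first. Moving from 5% to 40% anaerobes puts a Bray–Curtis distance of at least about 0.35 between the average profiles. Patients will differ considerably too, but this is a large shift shared by ten of our 25 samples.

Could PERMANOVA merely be responding to unequal spread? The deeper ulcers might vary more, since different patients carry different anaerobes. But that artefact is worst when a much smaller group is the most variable, and our groups are nearly balanced, with the deepest slightly the largest. We also have a real change in average composition. A dispersion test will help describe the result, but shouldn't overturn it.

Human DNA may consume most of our reads. Still, we need only thousands of microbial reads per swab to see a shift this large, and the blanks will flag samples dominated by contaminants.

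We should therefore expect a significant depth effect, explaining roughly 10–30% of the variation, depending on how much patients differ. The shallow ulcers should shift away from the overlapping surface and superficial groups in an ordination, with more anaerobes and proportionally fewer staphylococci. PERMANOVA alone won't identify those groups or taxa, so we read that from pairwise comparisons and the abundance profiles.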